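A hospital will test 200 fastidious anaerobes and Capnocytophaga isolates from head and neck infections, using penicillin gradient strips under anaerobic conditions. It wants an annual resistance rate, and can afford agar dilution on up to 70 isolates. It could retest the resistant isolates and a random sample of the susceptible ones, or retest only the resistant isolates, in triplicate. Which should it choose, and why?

The options differ in which kind of mistake they can uncover. Rechecking positives removes false alarms, but however carefully it is done, it cannot recover a case that the first test passed over. Confirmation should therefore go where that test tends to fail.

For penicillin in these organisms, the failures lie among the susceptible calls. Strips tend to read below agar dilution, for no established reason, and on limited evidence can miss about half of the resistance. Triplicate testing would probably confirm the resistant calls and lend authority to a rate that was too low.

The hospital should take the first option. It should retest the resistant isolates once, and spend the remaining places on randomly drawn susceptible ones, keeping the breakpoint the same. If p is the fraction of all isolates that are strip-resistant and confirmed, and q is the fraction of sampled susceptible isolates that prove resistant, the rate to report is p + (1 − p)q. Resistance should be called uncommon only if that estimate is low.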